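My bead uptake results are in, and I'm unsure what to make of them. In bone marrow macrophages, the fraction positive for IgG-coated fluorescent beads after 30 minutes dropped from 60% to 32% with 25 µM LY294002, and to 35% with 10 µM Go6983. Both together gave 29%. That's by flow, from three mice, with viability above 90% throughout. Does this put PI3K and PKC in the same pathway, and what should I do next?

Not yet. The lack of additivity fits a shared pathway, but either drug may already have reached the assay's floor. Flow counts surface-bound beads too, so unless you excluded those, much of the remaining 30% could be binding. With three mice, 29%, 32% and 35% are probably indistinguishable.

Find that floor first. Repeat the four conditions alongside cells kept on ice and cells pretreated for 30 minutes with 5 to 10 µM cytochalasin D. After uptake, chill and stain external beads with a different-coloured antibody against the coating IgG, without permeabilising. If cytochalasin also gives about 30% total positives, there was no room to see additivity. Meanwhile, check beads per positive cell in your existing files.

Both kinases have established roles in IgG-mediated uptake, but your doses are high enough for off-target effects, and a shared off-target could also explain the lack of additivity. Titrate Go6983 from 0.1 to 3 µM, and confirm with 100 nM wortmannin for PI3K and 1 µM sotrastaurin for PKC. If these inhibit their kinases but spare uptake, check the original drugs for overlapping off-targets. Keep bead size constant, since larger beads depend more on PI3K. Then combine half-maximal doses with matched DMSO, comparing within each mouse.

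Signalling will tell you more about order. Blot for phospho-Akt and phospho-PKC substrates 5 to 15 minutes after adding beads. If PI3K inhibition lowers both while PKC inhibition spares Akt, PI3K is probably upstream. If each lowers only its own readout, parallel inputs are more likely.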